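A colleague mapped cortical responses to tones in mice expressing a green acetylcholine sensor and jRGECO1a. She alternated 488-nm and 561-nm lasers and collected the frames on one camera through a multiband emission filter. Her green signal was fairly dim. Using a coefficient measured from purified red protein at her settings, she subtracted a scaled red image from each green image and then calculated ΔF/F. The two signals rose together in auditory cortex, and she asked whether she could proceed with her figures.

Rejecting her red frames as contaminated would be a mistake and would waste good recordings. That worry belongs to rigs with a phosphor-converted 565-nm LED, whose extra emission near 425 nm can slip through a bandpass, excite the green sensor and send its fluorescence through a multiband filter. Those rigs need a 450-nm excitation longpass before the red channel is used. Her source is a 561-nm laser, which has no such violet peak and barely excites the green sensor. She needs no additional filter.

Her ordinary correction addresses the crosstalk she does have, since blue light excites jRGECO1a directly, and a dim green signal makes it worth removing. The formula is F488(corrected) = F488 − C × F561, where C is the slope of the red protein's blank-subtracted 488-nm intensity against its 561-nm intensity. She measured C at the right settings and applied it before normalizing.

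Acetylcholine and calcium do covary, so their shared rise is no reason to increase C. She should go ahead with the figures.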